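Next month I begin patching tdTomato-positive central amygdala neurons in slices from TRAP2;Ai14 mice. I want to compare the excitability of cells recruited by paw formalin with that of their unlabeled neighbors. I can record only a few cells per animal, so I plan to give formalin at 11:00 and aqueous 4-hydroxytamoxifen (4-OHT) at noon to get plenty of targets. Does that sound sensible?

Give the 4-OHT at 16:00 instead. A noon dose can also capture neurons activated by handling and the needle, and you cannot recognize them under the pipette. Their contribution persists at two hours but largely disappears by five, while formalin activity continues. This timing is only provisionally supported, so first count cells after saline and formalin at both delays against 4-OHT alone. Use whichever delay leaves saline near baseline and formalin high. Accept having fewer targets, and bear in mind that purely acute responders may be among the unlabeled neighbors.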